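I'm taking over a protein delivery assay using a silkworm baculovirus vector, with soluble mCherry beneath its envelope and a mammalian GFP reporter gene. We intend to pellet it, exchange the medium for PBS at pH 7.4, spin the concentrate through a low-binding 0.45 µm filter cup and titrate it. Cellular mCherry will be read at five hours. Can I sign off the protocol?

Most people would ask whether acidic insect medium will upset the mammalian cells, but the PBS exchange deals with that. What makes me pause is that nothing anchors the cargo during the last separation. A step meant to remove one thing often takes others, starting with the most weakly attached. I remember that EDTA, used to pull part of ATP synthase off cyanobacterial membranes, also removes their light-harvesting antennae, a loss that chlorophyll readings cannot reveal.

My titre could be just as blind, since it reports only gene delivery. If the filter cup empties the particles, I'll see dim red cells at an apparently ample dose and decide that this vector packages protein poorly.

In the standard baculovirus system, filtering the concentrate can wreck protein delivery while leaving titre almost intact, probably because the loose envelope tears. I can only suspect it for this vector and a spin filter, but a low-binding membrane is no assurance.

I'll revise before signing. The clarified, dilute supernatant will go through 0.45 µm PVDF, followed by pelleting in sterile tubes at 80,000 × g for 90 minutes and gentle, aseptic resuspension. I'll test the cup on a spare aliquot against untreated stock at equal, non-saturating transducing units. Less mCherry at five hours with unchanged GFP at 24 would indicate cargo loss.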